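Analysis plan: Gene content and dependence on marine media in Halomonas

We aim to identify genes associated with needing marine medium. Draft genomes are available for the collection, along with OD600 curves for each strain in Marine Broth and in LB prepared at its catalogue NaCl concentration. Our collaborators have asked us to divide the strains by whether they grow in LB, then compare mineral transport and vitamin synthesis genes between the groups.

We will verify the groups before comparing genes. Halomonas often needs more NaCl in LB than in marine media, so most low-salt strains now scored negative may be mislabelled. Each negative will be retested in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with 20 g as the fallback, allowing 14 days alongside an original-medium control. Growth confirmed by subculture changes the label. Only viable strains failing at catalogue, 2% and 8% NaCl remain negative. We will attribute failure to a nutrient only where supplying it restores growth.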